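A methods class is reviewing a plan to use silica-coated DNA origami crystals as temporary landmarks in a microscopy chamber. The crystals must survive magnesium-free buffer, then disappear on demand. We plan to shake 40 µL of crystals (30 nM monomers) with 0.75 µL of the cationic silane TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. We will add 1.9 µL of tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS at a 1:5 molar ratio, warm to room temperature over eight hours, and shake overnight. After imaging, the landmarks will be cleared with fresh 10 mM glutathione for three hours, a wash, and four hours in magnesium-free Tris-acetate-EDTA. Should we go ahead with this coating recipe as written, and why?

The coating has two jobs: holding the lattice together without magnesium and releasing it after reduction. The general chemistry is reasonable. TMAPS associates with the DNA backbone and seeds condensation, the cold start favors adsorption before growth, and glutathione can cleave accessible disulfides.

Methanol damage is unlikely, since 0.75 µL in roughly 41 µL is under 2%. Too few cleavable links also seems unlikely on paper. Each BTDS carries two silicon atoms, so a 1:5 mixture supplies ten bridged silicons for every one from TEOS. Fresh glutathione avoids prior oxidation, provided it is used near neutral pH, where thiol exchange can proceed.

The weaker assumption is that the feed ratio predicts the shell's composition and behavior. BTDS is more hydrophobic than TEOS and need not hydrolyze or deposit at the same rate. It could separate into droplets, leaving either a thin, leaky coat or a TEOS-rich coat that resists reduction. Alternatively, a heavily organic shell could restrict glutathione access. Crystals could look well coated in all three cases.

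Disappearance at the end would not prove that the recipe works, either. The final magnesium-free EDTA step can dismantle poorly protected origami by itself, so a failed coating could pass for successful triggered clearing.

The recipe should therefore go ahead only as a small pilot, with one batch split in two. One half should receive the full clearing sequence with pH-adjusted glutathione, and the other the identical sequence without glutathione. Both should first spend the intended imaging period in magnesium-free buffer, with the same crystals followed throughout. The recipe should be adopted only if the treated crystals vanish while the untreated ones persist.

Some protection is likely, but confidence that this particular ratio delivers both survival and complete removal is low to moderate. If either fails, the TEOS-to-BTDS ratio is the first variable to change.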